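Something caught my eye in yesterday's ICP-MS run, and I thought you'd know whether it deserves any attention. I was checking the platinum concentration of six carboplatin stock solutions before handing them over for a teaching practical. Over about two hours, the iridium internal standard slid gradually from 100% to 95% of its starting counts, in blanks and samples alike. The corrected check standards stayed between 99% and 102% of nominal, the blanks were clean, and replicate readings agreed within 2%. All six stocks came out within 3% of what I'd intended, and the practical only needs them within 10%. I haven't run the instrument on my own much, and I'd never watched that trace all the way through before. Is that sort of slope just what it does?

Yes, that's just what it does. A smooth 5% slide over two hours is ordinary ICP-MS drift, usually from the cones conditioning, the pump tubing relaxing or temperatures settling. Typical methods tolerate internal standard recoveries of roughly 80 to 120%.

Iridium is there to correct for exactly this, and your check standards at 99 to 102% show that it did. The stocks are comfortably within what the practical needs, so hand them over.

On future runs, the trace deserves attention if it jumps suddenly, drops much further in samples than in blanks, or comes with failing check standards. Jot yesterday's figure in the log as your reference for a good run.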